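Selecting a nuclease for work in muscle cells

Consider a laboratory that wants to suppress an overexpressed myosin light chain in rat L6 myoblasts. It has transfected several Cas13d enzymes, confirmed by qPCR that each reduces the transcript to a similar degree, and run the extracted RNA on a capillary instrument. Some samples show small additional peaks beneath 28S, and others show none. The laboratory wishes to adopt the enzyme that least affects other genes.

An electropherogram mainly reports the fate of ribosomal RNA, and orthologs appear to differ in their appetite for it. The relatively clean hfCas13d sometimes fragments 28S, while DjCas13d can preserve it amid widespread changes in gene expression. Even as a preliminary filter, the trace can therefore eliminate the best candidate. Loss of the Cas13 protein itself is also an unreliable guide.

The better test offers every enzyme the same bystander message. Each is cloned into a common backbone expressing untargeted mCherry and transfected in three or four replicates with targeting or non-targeting guides. Spacers are matched, but each ortholog keeps its native direct repeat. After 48 hours, fluorescence is recorded at constant exposure:

Retention = (targeting signal − background) / (non-targeting signal − background).

Among enzymes with comparable knockdown, the value nearest one is preferred. The interaction term of an enzyme-by-guide ANOVA weighs differences against noise, and a shared-tag blot of control wells checks for unequal expression.

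This approach rests on few cell types and is untested with viral delivery. Important choices in myoblasts should be verified by RNA-seq.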